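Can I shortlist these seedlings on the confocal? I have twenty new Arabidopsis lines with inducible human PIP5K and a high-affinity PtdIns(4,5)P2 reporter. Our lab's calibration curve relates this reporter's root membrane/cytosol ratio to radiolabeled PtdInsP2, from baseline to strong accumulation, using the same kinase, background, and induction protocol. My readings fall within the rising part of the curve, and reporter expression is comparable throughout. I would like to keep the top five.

Your calibration was made with the same kinase and induction, and that is what makes imaging suitable here. Trouble arises when recruitment is trusted without such a check, because PH(PLC) can remain cytosolic in roots despite a large kinase-driven lipid increase. Your reporter is already tied to lipid measurements across the range you need.

Go ahead with the confocal. Measure membrane/cytosol ratios in several induced and mock roots per line using the calibration settings, and keep the five with the largest reproducible increases and normal baselines.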